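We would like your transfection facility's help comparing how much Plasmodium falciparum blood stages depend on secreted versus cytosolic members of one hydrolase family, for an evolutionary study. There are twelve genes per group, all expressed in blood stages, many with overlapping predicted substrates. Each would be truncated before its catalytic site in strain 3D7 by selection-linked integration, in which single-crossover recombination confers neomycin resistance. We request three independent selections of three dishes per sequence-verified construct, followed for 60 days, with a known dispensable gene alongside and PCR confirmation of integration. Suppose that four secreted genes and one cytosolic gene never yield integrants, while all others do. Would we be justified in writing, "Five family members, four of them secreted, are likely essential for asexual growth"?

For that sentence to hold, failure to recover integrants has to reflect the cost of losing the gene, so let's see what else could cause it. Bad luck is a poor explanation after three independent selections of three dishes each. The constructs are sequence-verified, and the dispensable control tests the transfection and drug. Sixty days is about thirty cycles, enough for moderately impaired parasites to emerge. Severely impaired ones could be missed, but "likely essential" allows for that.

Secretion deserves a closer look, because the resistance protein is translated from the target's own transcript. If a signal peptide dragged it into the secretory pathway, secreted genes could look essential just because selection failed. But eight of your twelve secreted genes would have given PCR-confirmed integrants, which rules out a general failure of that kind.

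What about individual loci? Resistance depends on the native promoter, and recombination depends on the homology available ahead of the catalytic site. A weak promoter or a poor homology arm would fail in all nine dishes while your control worked perfectly. So "likely" depends on whether such loci are rarer in this family than essential genes are. Overlapping substrates count against that, because enzymes that can cover for one another are less often needed individually.

Your design can't supply the technical failure rate, and neither can argument. Experimental results suggest that something like one dispensable gene in six resists disruption despite repeated selection, though that estimate rests on thin evidence. Among 24 genes, that would give about four failures with nothing essential at all, and you would have five. If, say, one family member in ten were truly essential, only about 40% of failures would reflect essentiality. Four of twelve against one of twelve wouldn't establish a group difference either, with a two-sided Fisher's p of about 0.3.

So no, the sentence wouldn't be justified. Run the selections, but write, "No integrants were recovered for five genes, four encoding secreted proteins, and their essentiality is undetermined." Then test those five by conditional excision, confirming the deletion by PCR and following growth against mock-treated parasites for about four cycles. Count a gene as essential only if its loss stops proliferation.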